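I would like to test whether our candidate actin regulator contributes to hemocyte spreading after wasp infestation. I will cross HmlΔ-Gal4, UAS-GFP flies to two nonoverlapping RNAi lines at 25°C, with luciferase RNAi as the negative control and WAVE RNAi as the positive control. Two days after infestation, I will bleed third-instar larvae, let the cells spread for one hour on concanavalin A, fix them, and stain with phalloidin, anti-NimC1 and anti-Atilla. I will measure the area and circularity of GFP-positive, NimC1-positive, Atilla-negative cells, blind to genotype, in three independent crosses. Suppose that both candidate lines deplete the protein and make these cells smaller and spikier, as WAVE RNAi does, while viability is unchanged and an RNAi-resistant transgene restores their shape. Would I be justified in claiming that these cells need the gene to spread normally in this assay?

Infestation changes which blood cells are present, so a difference in average shape could reflect a different mixture of cells. Lamellocytes are large and flat, and a knockdown that merely reduced their number would shrink the average hemocyte without affecting spreading. Your markers deal with this, because you exclude Atilla-positive cells and measure only those that retain NimC1. Requiring GFP also restricts you to cells in which the driver has been active, which matters because Hml expression falls as lamellocytes differentiate.

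Could the mixture still shift within that group? Some plasmatocytes may have begun to change without yet displaying Atilla. However, losing a few large intermediates would mainly remove the upper tail of the area distribution. It would not readily give you smaller, spikier cells resembling those that lack WAVE, where failure to build a lamellipodium is the expected defect. An effect on cell state could contribute to how the gene acts, but your claim does not specify a mechanism.

An off-target effect is very unlikely when two nonoverlapping hairpins deplete the protein and give the same phenotype. If your rescue transgene is UAS-driven, it might dilute Gal4 and weaken the knockdown, but that would not explain why the two hairpins agreed in the first place. Luciferase RNAi accounts for the driver and for engaging the RNAi machinery. Unchanged viability argues against the shrinkage of dying cells, while blinding and three independent crosses, treated as your replicates, guard against selective measurement and one unusual vial.

A single time point cannot distinguish slow spreading from a permanent inability to spread, and concanavalin A is not a wasp egg. Those limits would matter for a claim about encapsulation. Here, a cell that is poorly spread at one hour has failed to spread normally by the very measure you name.

So yes, with those results you could confidently say that these cells need the gene to spread normally in this assay. I would run the experiment as designed and use that wording.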